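A protein made far above its natural level often loses the behaviour that we hoped to observe.

The ion channel formed by TRPM6 and TRPM7 is reported to resist magnesium-ATP when overexpressed. Native channels are substantially inhibited, so planning from the overexpression result overpredicts their current. Why the two differ remains unresolved.

Fluorescent Cas9, steered by a guide RNA, can label messenger RNA in living cells. Strongly expressed from a construct paired with one guide gene, it may give only background, probably because much of it stays unloaded. Less protein and more guide help.

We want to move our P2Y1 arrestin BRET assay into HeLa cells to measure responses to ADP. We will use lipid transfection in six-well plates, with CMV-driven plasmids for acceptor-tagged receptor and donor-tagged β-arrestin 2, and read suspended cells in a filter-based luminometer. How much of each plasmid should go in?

Here too the experimenter sets a protein's abundance, and generosity risks trading regulation for background. P2Y1 stands where the channel and Cas9 stood, and its response to ADP is what could disappear. In HEK293T cells, the usual receptor excess provides enough spontaneously active copies to recruit arrestin in advance, making agonists look ineffective. Suspect the same in HeLa, and check. Unlike the guide RNA, arrestin carries the signal, so keep it low and constant.

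1. Start with 100 ng of arrestin plasmid per well and confirm reliable luminescence.
2. Vary receptor plasmid from 1 to 1,000 ng in half-log steps, equalising total DNA with empty vector.
3. Compare vehicle, 10 µM ADP and 10 µM MRS2500, an inverse agonist, after 15 minutes.
4. Treat a high baseline that MRS2500 lowers but ADP barely raises as too much receptor.
5. Adopt the dose with the greatest reproducible ADP increase.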